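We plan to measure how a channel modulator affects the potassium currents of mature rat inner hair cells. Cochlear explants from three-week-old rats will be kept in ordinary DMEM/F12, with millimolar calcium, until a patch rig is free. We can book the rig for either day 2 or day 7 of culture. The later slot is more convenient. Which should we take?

Most people would take day 7, provided the cells seal and give a large outward current. Consider what that current contains:

I(t) = I_BK(t) + I_slow(t) + I_leak.

Late in a step, I_slow can keep the sum large even when I_BK is zero. Within the first millisecond, I_slow has barely activated. Therefore the leak-subtracted current near −25 mV at 1.0 ms estimates I_BK.

This matters because apical inner hair cells from young post-hearing gerbils survive in millimolar calcium but lose BK current by about day 5. On thinner evidence, the immature inward rectifier I_K1 can return. Regression is reasonably likely in rats, although its timing may differ.

So calculate retention as early current on the last culture day divided by early current in acute tissue. Look for I_K1 at both times with hyperpolarising steps from −64 mV, and include equally old untreated cultures. If cells regress, shorten the culture or try about 40 µM calcium, which prolongs BK current in gerbils.

Book day 2, and confirm maturity against acute tissue.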